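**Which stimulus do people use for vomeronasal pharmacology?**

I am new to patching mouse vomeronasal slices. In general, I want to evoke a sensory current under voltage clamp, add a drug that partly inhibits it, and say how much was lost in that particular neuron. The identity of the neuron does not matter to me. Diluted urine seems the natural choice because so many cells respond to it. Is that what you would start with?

**Best answer**

I would pick for amplitude and accept fewer hits. At −70 mV, urine diluted 1:100 yields just a few picoamperes, so partial inhibition is about as small as the baseline noise. Apply 10 nM 17β-estradiol 3,17-disulfate (E1050) and work through apical neurons until one responds. Most will not, but those that do should give roughly 500 pA, over a hundred times more. Divide the current in drug by that neuron's control current and subtract the result from one. Few data support this size, so measure several responders yourself before committing.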